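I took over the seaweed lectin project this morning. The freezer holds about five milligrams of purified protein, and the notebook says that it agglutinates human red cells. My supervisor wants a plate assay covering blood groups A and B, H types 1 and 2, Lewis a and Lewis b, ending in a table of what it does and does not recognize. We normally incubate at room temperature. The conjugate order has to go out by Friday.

The "does not" column is the demanding part. One matched set of conjugates would look tidy, but a glycan can be silent on one backbone and bind on another. Even good antibody staining would not tell me that this lectin can get at the sugar.

So the order matters most. I will buy all six on both polyacrylamide and human serum albumin, plus both glycan-free carriers, and flag anything sold in only one form. I will log each full structure, spacer and loading, choosing versions with the precursor chain where possible, since a shortened epitope may fail.

I will coat the pairs side by side at about 10 µg/ml, verify coating, and titrate the lectin at room temperature and at 4°C, where weak binding may emerge. Each reading gets its own carrier's background subtracted, and comparisons between glycans stay within a carrier.

Next I need natural presentation, for which phenotyped secretor and nonsecretor saliva will do. Saliva contains many glycans, so agreement will support an assignment without proving it.

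To confirm hits, I will preincubate the lectin with soluble conjugate, starting near 400 µg/ml, with a non-binder as control. I could instead remove the key sugar enzymatically and verify its loss, remembering that blood group A can shield the H fucose from fucosidase.

In the table, a reproducible, specific signal on either carrier counts as binding, with carrier and temperature named. Split results appear separately, never averaged, and are labeled presentation-dependent. "No detectable binding" requires failure on both carriers at both temperatures with working controls. A negative stays unresolved if I had only one form or if saliva contradicts it.

The evidence for carrier dependence is narrow, and I should not assume albumin is better. If we only wanted a few hits, one set would suffice, but we intend to publish negatives.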